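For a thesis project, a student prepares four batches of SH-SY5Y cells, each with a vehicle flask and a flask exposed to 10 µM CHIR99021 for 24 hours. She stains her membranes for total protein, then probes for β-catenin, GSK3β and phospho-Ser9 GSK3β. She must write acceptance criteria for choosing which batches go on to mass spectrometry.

A band's strength depends both on how much lysate reached the membrane and on how much target the cells contained. During a day of exposure, CHIR99021 can reduce the cells' GSK3β content as well as block its activity.

**1. Should she require equal GSK3β bands?**

No, because that could reject successful treatments. She should assess loading from the stain and write that GSK3β may decline. She should not demand a decline without validating it, as its usual size is unknown.

**2. Suppose total GSK3β dropped by a third while phospho-Ser9 held steady. What would their ratio show?**

It would rise 1.5-fold with no gain in phosphoprotein. She should calculate (band/stain) treated ÷ (band/stain) vehicle for each target and present both components with the ratio. Phospho-Ser9 should not decide acceptance.

**3. What should qualify a batch?**

Loading should be comparable, and β-catenin should exceed a cutoff beyond vehicle variation. She should set this from independent pilots, ideally confirmed by AXIN2 induction, and verify that they pass while vehicle-only comparisons fail.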